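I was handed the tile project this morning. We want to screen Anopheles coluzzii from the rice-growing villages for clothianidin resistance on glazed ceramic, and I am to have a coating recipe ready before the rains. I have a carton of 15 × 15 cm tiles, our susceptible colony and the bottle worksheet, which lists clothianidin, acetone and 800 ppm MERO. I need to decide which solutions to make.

The MERO on that worksheet is what catches my eye. With acetone alone I could scale by area, but insecticides needing this adjuvant may be 10 to 200 times less effective on tiles. I could end up calling every village resistant.

Clothianidin on tiles is very sensitive to the amount of MERO, so I will choose that first. I will try 2000 ppm and keep it if the colony tolerates adjuvant-only tiles.

At 1.125 ml per tile, mg/m² is 50 times mg/ml. Eight solutions in fivefold steps from 10 mg/ml will span 500 to about 0.006 mg/m². I need that breadth because little is known for this species. I will dry for an hour, expose colony females for 30 minutes and read mortality at 24 hours.

After adding intermediate doses and confirming near-complete kill on independent batches, I will provisionally adopt twice the LC99.9 and freeze the conditions. Colony controls and standard bottles will accompany each village sample, and the bottles will supply our formal results.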